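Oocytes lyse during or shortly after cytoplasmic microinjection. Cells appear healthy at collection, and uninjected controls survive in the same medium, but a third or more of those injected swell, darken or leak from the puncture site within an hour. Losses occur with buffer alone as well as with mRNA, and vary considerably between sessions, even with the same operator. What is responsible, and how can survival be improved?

The likeliest cause is mechanical damage that stops the membrane resealing. Losses with buffer clear the mRNA, and variation between sessions points first to the needle.

- The tip may be too wide or jagged, especially if broken open by hand. Use fresh needles with openings of about 1 µm or less, and replace any that drag or clog.
- The volume may be excessive, since it changes with every tip. Calibrate each needle by measuring a droplet in oil, stay below about 5% of cell volume (5 to 10 pL for mouse), and minimize balance pressure.
- Entry may be tearing the membrane. Align the needle with its direction of travel, eliminate vibration, use the weakest effective piezo or capacitance pulse, and withdraw smoothly.
- Conditions may hinder resealing. Inject small batches under oil and, for mouse oocytes, work at room temperature and rest them for ten minutes before warming.

To distinguish these, compare puncture alone with buffer injection, about twenty oocytes each, and repeat with a second needle. Death after puncture implicates the tip or entry. Death only after delivery implicates volume or buffer, so halve the volume, then try fresh buffer.

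Around 80 to 90% survival is a reasonable target. If two of the first ten lyse, change the needle before continuing.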